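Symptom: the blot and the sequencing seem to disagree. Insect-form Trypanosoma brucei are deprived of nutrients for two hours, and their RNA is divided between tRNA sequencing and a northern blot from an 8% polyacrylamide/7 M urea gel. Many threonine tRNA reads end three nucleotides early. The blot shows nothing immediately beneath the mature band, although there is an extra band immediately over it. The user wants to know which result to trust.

These data arise when starvation removes the 3′ CCA tail from threonine tRNA and the shortened molecule migrates more slowly than the intact one. Under these gel conditions the trimmed band lies above the mature band, so searching underneath misses it. Both results can be correct. Residual folding in urea is a possible explanation, but it has not been demonstrated.

To resolve the problem, identify each band by its end.

1. Remove amino acids with mild alkali. An upper band caused by charging will disappear.
2. Join an adapter to the RNA using a splint that pairs with the complete tail. Compared with a sample lacking ligase, the lower band should shift while the upper stays put.
3. Check that leader and trailer probes miss the upper band.
4. Refeed the cells and confirm that the upper band and tailless reads decline together. Their percentages may differ because libraries are biased.

When these checks agree, divide the trimmed signal by the total doublet signal. Ignore the 3′ half at about 37 nucleotides. Establish the order afresh for other tRNAs or gels.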